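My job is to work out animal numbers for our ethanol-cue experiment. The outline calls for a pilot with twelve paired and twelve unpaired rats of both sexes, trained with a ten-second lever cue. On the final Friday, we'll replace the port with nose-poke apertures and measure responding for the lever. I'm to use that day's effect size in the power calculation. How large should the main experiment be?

Everything in my calculation would hang on the first sample of a behavior that has yet to be learned. An effect measured while it is still developing tends to look small, and averaging in individuals who never show it shrinks it further. Friday is these rats' introduction to the apertures. I could get an estimate near zero, and either request far too many animals or abandon a workable project.

I know that ethanol cues can show no reinforcement at first, then show it in only some later tests, and sometimes only in sign-trackers, the rats that engage the lever during training. That is one laboratory's experience, while food cues commonly work at once elsewhere, so our pilot should check it. Could I just habituate them on Thursday? That wouldn't ensure a Friday effect, and the exploration account is unproven anyway.

I'll ask for four consecutive daily tests without reward, with sign-trackers identified beforehand. For each day I'll calculate active minus inactive pokes, paired minus unpaired. Then I'll size the main experiment for the same four-day design, allowing for corrected comparisons and enough sign-trackers to compare with the other paired rats.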